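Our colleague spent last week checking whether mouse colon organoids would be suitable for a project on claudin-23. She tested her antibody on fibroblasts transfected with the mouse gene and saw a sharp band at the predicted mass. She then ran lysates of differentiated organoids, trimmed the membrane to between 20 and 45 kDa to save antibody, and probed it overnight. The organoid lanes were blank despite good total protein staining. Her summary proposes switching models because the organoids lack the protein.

This blot cannot support that conclusion, because most of each lane was thrown away. Claudins associate with one another in epithelia, and some of their complexes hold together in SDS. In human colonic cells, native claudin-23 can migrate around 130 kDa even though the transfected protein migrates at 32 kDa. Her fibroblasts demonstrate antibody recognition, but they cannot locate the organoid band.

She should repeat the blot with gel and transfer conditions spanning about 15 to 250 kDa and probe the membrane intact. The human figure has narrow support and may not carry over to mouse, so she should leave the expected size open.

Beside control organoids, she needs a knockout or two independent knockdowns, all equally differentiated. Bands that weaken with depletion are the ones to quantify, wherever they lie, and junctional staining should weaken with them. Anything unchanged after effective depletion is probably nonspecific.

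Her revised summary should give the observed masses and the lysis, reduction and heating conditions. The decision about changing models should wait until then.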